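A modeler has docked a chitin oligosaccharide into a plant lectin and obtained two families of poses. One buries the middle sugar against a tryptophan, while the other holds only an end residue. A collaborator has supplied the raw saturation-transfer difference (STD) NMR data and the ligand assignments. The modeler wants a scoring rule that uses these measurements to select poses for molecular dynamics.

Most people would penalize poses that bury protons lacking STD. Yet aromatic stacking produces large shifts, Δω (radians per second), and fast exchange adds linewidth of about pΔω²/(πk), for bound fraction p and exchange rate k. Broader peaks are lower, so a buried sugar's STD can disappear, making the correct pose score badly.

Before scoring, compare the unfiltered off-resonance spectrum with a matched free-ligand spectrum. If severe, selective broadening appears with lectin, drop percentage scoring. Favor poses, or combinations of poses, that involve both the broadened residues and those showing STD, without converting broadening into distances.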